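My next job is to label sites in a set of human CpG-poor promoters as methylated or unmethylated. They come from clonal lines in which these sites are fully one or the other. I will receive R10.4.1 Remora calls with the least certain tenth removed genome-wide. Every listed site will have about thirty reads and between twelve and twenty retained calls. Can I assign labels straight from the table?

Rejecting these sites because they lost many calls would waste good answers. I would worry in CpG islands, where filtering pushes sites below five calls despite ample mean depth, or in CpG-rich promoters, where heavily filtered survivors are called methylated less precisely. There I would count the losses and consider Rockfish.

But my promoters are CpG-poor, and fully methylated or unmethylated sites there are still classified accurately after heavy filtering. All of mine clear the minimum, too. I will take Remora's calls as they stand and assign the labels.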